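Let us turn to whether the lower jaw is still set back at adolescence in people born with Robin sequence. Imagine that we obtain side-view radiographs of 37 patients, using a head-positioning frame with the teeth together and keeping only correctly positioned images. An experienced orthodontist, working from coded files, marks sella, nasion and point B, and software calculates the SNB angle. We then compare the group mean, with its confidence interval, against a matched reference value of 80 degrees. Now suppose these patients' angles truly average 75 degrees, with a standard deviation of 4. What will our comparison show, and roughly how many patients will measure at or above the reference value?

Let's draw the angle first. We run one line from nasion to sella and another from nasion to point B, on the front of the lower jaw. Moving B backwards closes the angle. If these jaws had caught up completely, and the cranial bases were comparable, we would expect a mean near 80 degrees, with about half the patients on either side.

What else could lower the angle? A steeper sella–nasion line can do so without the jaw being further back. To explain the whole deficit, though, that line would need to differ by about five degrees on average across the group. It could matter in individuals, but it is a less likely explanation than a retruded jaw in people born with one. It also would not change the numerical comparison, since we have stipulated the true angles.

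Could measurement hide the deficit? Posturing the jaw forwards would raise SNB, but imaging with the teeth together and checking position limits that. Landmark error of roughly a degree would only widen our standard deviation from 4 to about 4.1, which is negligible against a five-degree difference.

Now we can do the arithmetic. The standard error is 4 divided by the square root of 37, or 0.66 degrees, giving a 95% margin of about 1.3 degrees. For individuals we use the standard deviation instead: 80 lies 1.25 standard deviations above 75, leaving about 11% at or above it if the distribution is roughly normal.

We should therefore find a mean near 75 degrees, with an interval of about 73.7 to 76.3, clearly below the reference and consistent with a lower jaw that remains set back on average. About four of the 37 patients should measure 80 or more, although anywhere from one to seven would be unsurprising.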